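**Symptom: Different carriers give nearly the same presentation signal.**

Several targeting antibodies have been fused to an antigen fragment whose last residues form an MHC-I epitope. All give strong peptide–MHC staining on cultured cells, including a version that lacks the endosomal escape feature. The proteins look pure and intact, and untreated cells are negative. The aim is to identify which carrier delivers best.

Calling all these carriers effective would count surface loading as delivery. A fusion ending at the epitope's anchor residue can occupy MHC-I without entering the cell.

Reclone with about 15 native residues before the epitope and 13–16 after it, making cytosolic cleavage necessary. Avoid tails below seven residues, which can eliminate true presentation too. Support for these lengths is limited to one system, so try several. Compare carriers using the tail with the best signal at 37 °C (18 hours) and none at 4 °C (3 hours).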